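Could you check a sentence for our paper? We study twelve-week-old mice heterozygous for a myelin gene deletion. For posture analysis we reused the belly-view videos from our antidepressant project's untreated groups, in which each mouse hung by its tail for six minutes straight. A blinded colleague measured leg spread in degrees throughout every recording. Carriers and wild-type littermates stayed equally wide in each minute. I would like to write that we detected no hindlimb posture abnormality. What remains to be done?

Go ahead with that sentence, adding "during six minutes of continuous suspension at twelve weeks". I would question a negative based on a quick lift, since mildly impaired mice may take several minutes to draw their legs in. Your measurements already cover that period, including minutes 4–5, so there is no reason to suspend these animals again. Show the angles for individual mice and give the genotype difference with its confidence interval. Keep the conclusion about posture, because the carriers could still have abnormal nerves or develop signs when older.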